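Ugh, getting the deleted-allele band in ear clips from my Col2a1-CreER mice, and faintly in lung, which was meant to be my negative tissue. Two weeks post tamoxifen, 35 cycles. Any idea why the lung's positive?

It's most likely airway cartilage. The trachea and main bronchi contain Col2a1-expressing chondrocytes, and 35 cycles will pick up a few included near the hilum. The ear band is expected too, because the pinna has a cartilage core, so neither result means the line is misbehaving.

I'd run one more PCR at 28 to 30 cycles with equal DNA inputs, comparing the outer tip of a lung lobe, trachea and spleen. Include water, lung from a Cre-negative floxed littermate, and ear and lung from an uninduced Cre-positive mouse.

- If trachea is strong and the lung tip is clean, cartilage explains it. Check the tip at 35 cycles too, then use it or spleen as your negative.
- If water or the Cre-negative sample is positive, suspect carryover and replace reagents. Collect soft tissues first, with clean instruments, since cutting the ribs coats scissors in cartilage.
- If the uninduced mouse is positive, you have tamoxifen-independent leak and should keep vehicle controls in your experiments.

Germline deletion is unlikely, as it would give a solid band in every tissue.

If clean peripheral lung stays positive only after tamoxifen, measure the deleted fraction by qPCR or locate the cells with a reporter. A trace rarely matters for a skeletal study, unless the deletion could cause tumors.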